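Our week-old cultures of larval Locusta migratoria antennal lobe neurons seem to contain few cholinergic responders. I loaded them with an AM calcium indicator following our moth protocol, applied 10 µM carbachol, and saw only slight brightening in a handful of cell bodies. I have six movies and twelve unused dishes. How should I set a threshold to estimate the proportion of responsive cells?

Hold off on the threshold until you know that the silent cells can report calcium. In culture, locust neurons quickly shift several common AM dyes into internal compartments and out of the cell. A neuron can then respond vigorously while barely brightening, and no threshold will recover it.

Use your spare dishes to try Cal-520 AM. After a 10-minute wash in L15 containing 10 mM HEPES at pH 7.3, incubate with 8 µM dye in the same medium at 30 °C for 90 minutes. Run the moth dye in parallel, because the evidence against other indicators is one laboratory's qualitative experience. Watch for speckling and for dimming in areas you haven't illuminated.

For each dye, add 5 µM calcimycin at the start in some dishes and at the end in others. This ionophore needs no receptors, so feeble brightening points to the indicator. Once a dye responds well at both times, repeat the carbachol experiment, close every recording with calcimycin, and count responders among cells with a working signal.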